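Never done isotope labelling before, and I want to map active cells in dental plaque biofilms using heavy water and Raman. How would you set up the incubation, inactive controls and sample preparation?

I'd incubate fresh plaque in artificial saliva containing 30 to 50% D2O and 0.2% glucose at 37 °C, anaerobically for subgingival samples. Pilot 2, 4 and 8 hours, buffering well against acidification.

Include live plaque in ordinary water, plus plaque fixed in 4% formaldehyde for two hours, washed and then incubated in D2O. Set your activity threshold at three standard deviations above that killed control's mean.

After labelling, fix, rinse in ordinary water and dry onto calcium fluoride or aluminium-coated slides. Use 5 to 10 µm cryosections to retain architecture, washing away embedding medium because it interferes.

Start at 532 nm with a few milliwatts, prebleaching if fluorescence is strong. Map the carbon-deuterium band area (2040 to 2300 cm⁻¹) divided by its sum with the carbon-hydrogen band (2800 to 3100 cm⁻¹).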